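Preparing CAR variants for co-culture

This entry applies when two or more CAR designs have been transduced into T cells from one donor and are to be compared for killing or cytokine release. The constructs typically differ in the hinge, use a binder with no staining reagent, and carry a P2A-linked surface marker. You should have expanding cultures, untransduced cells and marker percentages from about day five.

1. Blot every construct for cytoplasmic CD3ζ before normalizing. Good marker staining can accompany almost no CAR in just one variant, imitating a hinge effect.
2. Use equal protein, reducing conditions and an untransduced lane, so you can distinguish the heavier CAR from endogenous 16 kDa CD3ζ.
3. Divide CAR signal by loading-control signal and marker-positive fraction to approximate expression per transduced cell. Match cultures by marker only when these values are comparable.
4. If CAR is scarcely detectable, sequence the plasmid and retest without the marker, because adding cells cannot repair failed expression.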